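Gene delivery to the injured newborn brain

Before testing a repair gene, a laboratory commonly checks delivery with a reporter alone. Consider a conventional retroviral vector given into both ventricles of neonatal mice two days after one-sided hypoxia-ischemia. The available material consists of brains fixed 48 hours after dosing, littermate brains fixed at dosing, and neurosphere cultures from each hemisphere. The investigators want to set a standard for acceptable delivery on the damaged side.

The standard should rest on how many cells were available for infection. A conventional retrovirus marks accessible cells dividing near the time of dosing, chiefly progenitors. Hypoxia-ischemia acutely depletes these while sparing the much rarer stem cells, which then expand. Sphere yield can thus rise as reporter counts fall, and a standard based on spheres could reject perfectly good injections.

Begin by staining the littermate brains for a proliferation marker and counting dividing subventricular cells on each side. The injured-to-contralateral ratio gives a rough forecast of relative labeling. Next, count reporter-positive cells in the dosed brains and form the same ratio, R. Similar reductions in both are consistent with a shortage of targets. If R is much lower than forecast, examine apoptosis and injection placement. Check the contralateral baseline against animals given hypoxia alone.

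For the repair experiment, remeasure R at the endpoint and collect about 1/R times as much damaged tissue to examine equal cell numbers. The expected deficit rests on one rat model and one injection time, so establish its size locally.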